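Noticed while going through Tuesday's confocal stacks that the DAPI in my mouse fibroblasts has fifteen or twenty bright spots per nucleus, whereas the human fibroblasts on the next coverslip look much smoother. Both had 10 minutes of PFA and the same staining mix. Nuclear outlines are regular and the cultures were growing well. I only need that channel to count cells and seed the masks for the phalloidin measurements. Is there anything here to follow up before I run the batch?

No, that's normal, and you can go ahead with the batch. The spots are chromocenters, clusters of pericentromeric heterochromatin. In mouse cells these contain large blocks of AT-rich major satellite DNA, which DAPI binds particularly well. Human nuclei lack such prominent clusters, so they look smoother with identical handling.

The only practical catch is that segmentation can mistake the spots for separate objects or split one nucleus into several, which would inflate your counts and fragment the phalloidin masks. Apply a Gaussian blur to the DAPI channel first, starting with a sigma of about 1 µm, then threshold low enough to capture the whole nucleus and fill any holes. If touching nuclei need separating, use a watershed based on shape, since one based on intensity will find the chromocenters. A minimum area of around 30 µm² should remove stray fragments.

For a flat monolayer, a maximum projection of the DAPI is usually enough for seeding. Overlay the outlines on three or four fields from each species and confirm that you get one seed per nucleus, then run the lot, measuring phalloidin on the unblurred data.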